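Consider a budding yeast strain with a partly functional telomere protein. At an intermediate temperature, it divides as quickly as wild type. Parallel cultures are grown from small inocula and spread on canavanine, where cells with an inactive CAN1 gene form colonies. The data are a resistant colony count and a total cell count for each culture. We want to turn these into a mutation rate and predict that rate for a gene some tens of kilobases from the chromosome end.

Measure rates at several distances, expecting an increase out to 70 kb or more even when growth is normal. The reason follows from how the colonies arise.

Let a gene mutate at rate μ₀ when double-stranded. In a fraction p of surviving divisions, resection makes it single-stranded and h times as mutable. Adding both contributions gives μ = (1 − p)μ₀ + phμ₀, so

μ/μ₀ = 1 + p(h − 1).

Growth barely responds to a small p, but mutation responds to p multiplied by a large h. Hypothetically, p = 0.005 and h = 600 quadruple the rate. Score Ddc1 foci to detect the uncapping that growth conceals.

Because resection starts at the end, p falls with distance. Expect roughly sevenfold at 30 kb, fourfold at 50 kb, twofold at 70 kb and baseline by about 90 kb. Delete native CAN1 and insert it across that range, with a control farther in.

Exposure also depends on temperature, so maintain and select at 23°C, using the semi-permissive temperature only for test growth.

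Early mutations leave many descendants, so frequency differs from rate. With mutant frequency f and final cell number N, solve μ = f/ln(Nμ). Compare medians and 95% confidence intervals from at least twelve cultures per strain, adding more for twofold or smaller effects.

Beyond the last essential gene, arm loss adds another source of resistance. Link ADE2 to the reporter and use low adenine to separate white mutants from red losses.

If h reflects error-prone copying of damaged single strands, deleting REV3 should erase the excess. Likewise, about 45 J/m² of ultraviolet light should produce linked double mutants specifically in the capping mutant, altered at pyrimidines of the unresected strand. Single strands also fold, so check for inverted repeats that could cause rearrangements.

Since p counts only survivors, the assay gives their reach rather than typical tract length. The expected sizes rest on one allele and arm, and need recalibrating for other alleles, arms or temperatures.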